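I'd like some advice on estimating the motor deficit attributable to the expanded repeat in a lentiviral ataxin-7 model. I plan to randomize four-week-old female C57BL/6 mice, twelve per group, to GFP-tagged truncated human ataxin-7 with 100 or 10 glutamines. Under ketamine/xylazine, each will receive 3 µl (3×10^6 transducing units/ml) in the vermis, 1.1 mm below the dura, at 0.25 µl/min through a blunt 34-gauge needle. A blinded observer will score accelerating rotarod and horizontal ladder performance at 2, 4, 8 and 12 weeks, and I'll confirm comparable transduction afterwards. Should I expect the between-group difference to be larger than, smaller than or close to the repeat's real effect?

Putting a needle and 3 µl of virus into the vermis could itself affect coordination, as could expressing a GFP-tagged fragment. For that to bias your estimate, however, it would have to affect one group more than the other, or impair both so badly that the tests could no longer separate them.

Your 10Q mice receive the same anaesthetic, needle track, volume, vector dose and tagged protein, so those costs are shared and subtract out. A slow infusion through a 34-gauge needle is unlikely to leave mice near the floor of either test, and acute surgical effects should largely have subsided by two weeks. Any extra toxicity because the 100Q protein aggregates or persists is part of the effect you want to measure. Randomization, blinded scoring and confirming comparable transduction cover the other likely sources of imbalance.

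With twelve mice per group there will be sampling error, but no reason for it to favour either direction. Expect the between-group difference to be close to the repeat's real effect in this model.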